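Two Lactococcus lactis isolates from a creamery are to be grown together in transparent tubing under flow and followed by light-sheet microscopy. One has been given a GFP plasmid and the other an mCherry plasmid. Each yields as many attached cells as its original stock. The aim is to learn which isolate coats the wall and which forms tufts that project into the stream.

Start with what produces a tuft in the image:

Observed structure = parental structure + effect of this construct in this isolate + noise.

Subtracting the green isolate's measurement from the red one's leaves the parental difference plus the difference between two unknown construct effects. Cell counts cannot supply those unknowns, because equal numbers can spread out or pile up. Nor can one isolate vouch for another. In Streptococcus mutans, an mCherry construct can aggregate one isolate without changing a second. That evidence is slight, so the effect in lactococci needs measuring.

Each unknown therefore requires its own subtraction, labeled minus parent. Give both isolates each plasmid separately. Run the four derivatives and two parents alone under identical flow, at least three independent times, imaging five or more positions with a common, spectrally distinct stain. Calculate the differences in coverage, tuft size and thickness, and reject derivatives that consistently exceed run-to-run variation.

Combine only survivors of opposite colors. If all survive, run both assignments and confirm that tufting follows the isolate.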